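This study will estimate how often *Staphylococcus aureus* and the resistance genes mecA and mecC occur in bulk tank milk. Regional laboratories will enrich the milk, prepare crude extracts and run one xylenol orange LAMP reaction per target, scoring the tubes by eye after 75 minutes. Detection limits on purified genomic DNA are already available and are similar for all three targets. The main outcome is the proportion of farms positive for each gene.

Before any farm is scored negative, each target will be validated separately in spiked milk. The dye turns yellow only if the pH drops from roughly 8.5 to under 6.7, so weak amplification can go unseen. If milk extract had this effect on one primer set, simply counting yellow tubes would make that gene look falsely rare, despite good controls and matching limits on purified DNA.

**Spiking.** Replicate portions of target-free milk will receive reference strains in tenfold steps from 1 to 10,000 CFU and undergo the survey's enrichment and extraction.

**Comparison.** We will read each reaction by colour and then by gel, in a separate area, and test its extract by qPCR. A ladder without yellow will count as readout failure. Detection by qPCR alone will suggest poorer amplification. Targets with a worse colour limit will be flagged, with particular attention to slow primer sets.

**Adjustment.** For flagged targets, we will try 90 minutes of incubation and dye concentrations across 0.03–0.12 mM, using weak positives because excess dye can mask them. Changes will be adopted only after repeat validation with clean negative controls.

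**Sensitivity.** A subset of farm samples, chosen regardless of colour, will also undergo qPCR. For each gene, sensitivity will equal the samples positive by both methods divided by all qPCR positives, with a 95% confidence interval. A nonsignificant difference based on few positives will not be treated as equivalence. Some misses may simply reflect qPCR's lower detection limit.

**Reporting.** In species-positive samples, colour negatives for flagged or unvalidated targets will be retested by qPCR. Any left untested will be listed separately as "not detected by colour, unconfirmed". Targets matching qPCR in milk will need no routine retesting. Existing evidence is too narrow to predict the loss in milk, so we will borrow no correction factor from other foods.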